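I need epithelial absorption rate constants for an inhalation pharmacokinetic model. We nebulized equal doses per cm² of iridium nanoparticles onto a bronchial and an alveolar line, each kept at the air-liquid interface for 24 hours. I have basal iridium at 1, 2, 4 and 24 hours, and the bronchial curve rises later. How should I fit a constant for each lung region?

Hold off fitting, because your constants could absorb a difference in surface liquid. Lines can build layers differing severalfold, and deeper liquid dilutes particles and lengthens their path. On unrinsed spares at exposure time, measure depth (µm) as 10 × collected volume (µL) / area (cm²), using confocal imaging below about 10 µm. Add the nebulized depth. Repeat the time course, assaying apical rinses, cells and basal medium separately. Longer apical retention in the deeper culture suggests a liquid delay. No validated correction exists, so test this by matching depths, rechecking integrity and refitting.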